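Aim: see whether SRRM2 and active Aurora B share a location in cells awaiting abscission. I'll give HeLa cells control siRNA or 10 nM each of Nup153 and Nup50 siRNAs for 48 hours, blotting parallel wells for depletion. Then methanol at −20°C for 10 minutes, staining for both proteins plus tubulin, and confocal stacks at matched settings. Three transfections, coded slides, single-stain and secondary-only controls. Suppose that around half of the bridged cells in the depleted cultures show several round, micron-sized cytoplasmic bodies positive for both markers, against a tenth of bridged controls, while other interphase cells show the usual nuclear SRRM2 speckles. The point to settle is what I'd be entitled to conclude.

The detail that stands out is SRRM2 in the cytoplasm. Nuclear speckles disperse in mitosis, and their components gather in cytoplasmic granules before returning to the daughter nuclei. Since Nup153 and Nup50 support nuclear import, could the bodies just reflect a general failure to keep SRRM2 nuclear?

If so, cytoplasmic SRRM2 should be widespread in the depleted cultures. Instead, the other interphase cells have their usual nuclear speckles, and the same bodies occur in a tenth of bridged controls with intact pores. That ties them to the period before abscission. Slower reimport after mitosis could contribute to their persistence, but that would be an explanation of how they arise, and the two markers would still share a location.

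The imaging is adequate for that question. Micron-sized bodies are well above the lateral confocal resolution of roughly 0.25 µm, and stacks allow overlap to be judged within individual planes. Single stains cover bleed-through, and secondary-only samples cover background from the detection antibodies. Both groups receive the same fixation, and scoring is blind. Because the denominator is bridged cells, simply having more bridges after depletion would not produce the increase.

Provided the blots confirm depletion and the three transfections agree, I can conclude that SRRM2 and active Aurora B staining colocalise in cytoplasmic bodies in HeLa cells awaiting abscission. I can also say that Nup153/Nup50 co-depletion raises the proportion of bridged cells with these bodies about fivefold, from roughly 10% to 50%. This fits an association with the abscission delay that such depletion induces. Direct binding and a causal role in that delay are separate questions from the one posed here. I'll report the percentages for each transfection, with single-plane images showing both channels and the tubulin bridge.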